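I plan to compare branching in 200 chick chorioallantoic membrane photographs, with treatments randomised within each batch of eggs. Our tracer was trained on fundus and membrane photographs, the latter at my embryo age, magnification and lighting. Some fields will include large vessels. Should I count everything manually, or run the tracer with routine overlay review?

Best answer: Variation between egg batches would worry most people, but randomising within batches takes care of that.

With a learned tool, ask whether your material resembles what it learned from, since it tends to force unfamiliar things into familiar shapes. In skinfold chamber fluorescence, such a tracer can draw a thick vessel as a network and count junctions repeatedly, perhaps because that appearance is new to it. Branch totals can be tenfold high despite good lengths and overlays, so chamber users should inspect their widest vessels first.

Your images, large vessels included, are the kind it was taught on, and membrane photographs are where it agrees best with people. Run the tracer with the same settings throughout, do your ordinary review, and compare treatments with eggs as replicates.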